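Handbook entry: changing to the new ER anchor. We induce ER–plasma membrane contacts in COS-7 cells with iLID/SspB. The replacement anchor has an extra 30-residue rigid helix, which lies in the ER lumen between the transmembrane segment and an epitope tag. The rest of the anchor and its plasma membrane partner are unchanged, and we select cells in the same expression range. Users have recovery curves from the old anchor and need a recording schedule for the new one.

Start with your existing schedule. It would need revising if a rigid spacer had been lengthened between the membranes, because contacts then form faster, grow larger, dissolve more slowly and settle further above baseline. This helix is in the lumen, so the bridge across the cytosol is as long as before.

1. Keep the established light settings, since brighter light speeds both formation and recovery.
2. Segment the plasma membrane partner's channel with a top-hat filter and Otsu threshold, because ER structures can pass for contacts. Exclude intracellular puncta present before stimulation.
3. Record contact area fraction, mean size and density, which together distinguish larger contacts from more numerous ones.
4. Follow recovery for the usual duration at a non-activating wavelength, so that imaging does not rebuild contacts.
5. Fit the area fraction to A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Compare ln2/k_off with the old half-time as a routine check on a new reagent.
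6. Confirm return to baseline before stimulating again, so that every response has the same starting point.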